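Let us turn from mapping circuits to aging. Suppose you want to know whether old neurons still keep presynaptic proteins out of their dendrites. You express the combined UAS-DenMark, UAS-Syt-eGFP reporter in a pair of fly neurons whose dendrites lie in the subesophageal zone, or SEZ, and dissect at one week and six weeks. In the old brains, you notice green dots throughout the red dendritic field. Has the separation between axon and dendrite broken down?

An experienced fly anatomist would stop at the pairing of that reporter with that region. The stock can produce green SEZ staining with unrelated drivers, so your dots may have nothing to do with Gal4 or your two cells. Dissecting more flies just gives you more copies of the reporter. Even the young brains are an inadequate baseline, because you don't know whether the background changes with age.

So cross the stock to flies with no Gal4, and age, stain and image the offspring exactly as you do the experimental animals. Trace your neurons separately with a membrane marker. Then, in single optical sections, score only dots that follow their branches and stand clearly above the range in controls of the same age. For doubtful cases, try tagged Bruchpilot-short, again with a driverless control.

This warning rests on limited, qualitative evidence, and blank controls would clear your stock. Until you have looked, describe the dots and their possible reporter origin, and claim neither new output sites nor lost polarity.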